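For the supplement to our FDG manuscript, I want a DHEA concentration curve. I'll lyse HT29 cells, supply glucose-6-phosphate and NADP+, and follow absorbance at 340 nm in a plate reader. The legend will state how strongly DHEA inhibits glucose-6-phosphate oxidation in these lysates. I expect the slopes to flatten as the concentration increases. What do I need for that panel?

DHEA would need extra care if I were using this curve to predict FDG metabolism in whole cells. In HT29 it can increase tracer uptake and the oxidised products' share, although G6PD knockdown reduces that share. Results on this are mixed across labs, so for such a claim I'd check the direction with FDG in our own intact cultures.

This legend, though, is about glucose-6-phosphate in lysates, and that is precisely what will be in the wells. Whatever lies behind the cellular response, the standard assay answers my question, and the panel needs no tracer or siRNA.

I'll load equal protein, keep the solvent constant, and run a dilution series that includes 100 µM, where I expect most activity to disappear. Wells without substrate will provide the blank. After subtracting it, I'll divide each initial linear slope by the vehicle slope and plot remaining activity against concentration, repeating with independent lysates.

Flatter slopes will mean inhibition, and that is how I'll report them.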